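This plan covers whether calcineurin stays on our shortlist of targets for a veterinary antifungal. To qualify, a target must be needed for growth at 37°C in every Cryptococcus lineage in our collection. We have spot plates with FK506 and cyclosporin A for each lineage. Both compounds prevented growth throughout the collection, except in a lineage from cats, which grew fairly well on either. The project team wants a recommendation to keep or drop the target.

Calcineurin will stay listed until the feline lineage is tested genetically. Both compounds may leave its enzyme partly active, despite using different binding partners and stopping its relatives, so deletion will probably do more damage. We will compare two independent catalytic-subunit deletions with their untreated parent at 24°C and 37°C, alongside equivalent strains from a sensitive lineage. Testing will include shaken broth, since mutants that persist on agar may fail there. We will drop the target on this criterion only if the mutants grow well at 37°C in both formats.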